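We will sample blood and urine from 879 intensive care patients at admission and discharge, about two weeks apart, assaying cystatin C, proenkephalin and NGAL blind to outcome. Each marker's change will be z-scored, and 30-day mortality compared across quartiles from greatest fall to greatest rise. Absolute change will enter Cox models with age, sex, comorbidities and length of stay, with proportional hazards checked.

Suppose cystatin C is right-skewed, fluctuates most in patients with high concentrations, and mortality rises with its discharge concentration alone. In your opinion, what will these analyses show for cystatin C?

Suppose the study concluded that both rising and falling cystatin C are dangerous, despite blinded assays and satisfactory proportional hazards. Working backwards, the step those checks cannot see is the subtraction, which discards the concentration at which each change occurred.

Patients with low concentrations move little and fill the middle quartiles. Those with high concentrations swing widely and populate both extremes. A fall from 4 to 3 mg/L counts as a large improvement, yet leaves that patient at greater risk than one steady at 0.9. Z-scoring preserves this ordering, and adjustment for age, sex, comorbidities and length of stay captures only part of the concentration difference.

To avoid this distortion, the largest fallers would need to finish about as low as the stable patients. Some recovering from acute kidney injury will, but with right skew and fluctuation concentrated at high values, the group will probably remain higher on average.

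The likeliest result is therefore a U- or J-shaped mortality pattern, lowest in the middle quartiles, highest with the greatest rises, and also elevated with the greatest falls. If absolute change means magnitude regardless of direction, the Cox hazard ratio should exceed one. If it means signed change in concentration units, the two arms will partly cancel, leaving a weaker positive or null slope. Neither would show that change itself matters. Discharge concentration should be modelled first, flexibly, and change then added. Under the stated assumption, change will contribute nothing further.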